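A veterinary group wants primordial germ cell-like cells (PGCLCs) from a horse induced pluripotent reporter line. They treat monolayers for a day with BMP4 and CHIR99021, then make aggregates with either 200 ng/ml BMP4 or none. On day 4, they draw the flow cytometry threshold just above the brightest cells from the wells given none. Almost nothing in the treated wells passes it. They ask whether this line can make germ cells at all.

**1. Does the empty gate show that the line has failed?**

No. The reference cells also received BMP4 and a WNT agonist during preinduction. Specification depends on BMP, but that early exposure may be enough, and additional BMP4 suppresses induction in some lines. The group may have placed its threshold above its best PGCLCs.

**2. What should they do next?**

They should redraw the gate using undifferentiated and reporter-free cells, then score both aggregate groups as experimental samples. Next they should keep the first day unchanged and test 0, 20, 60 and 200 ng/ml in equally replicated aggregates. The choice rests on day 4 percentage and on yield, meaning positive fraction multiplied by live cells per aggregate. If zero does best, it becomes the working dose.

**3. What would make that choice trustworthy?**

Sorted cells should express SOX17, TFAP2C, POU5F1 and NANOS3, with lowered SOX2, and the ranking should hold in fresh inductions. Support for omitting BMP4 is slim and comes from rhinoceros cells, so each horse clone needs its own dose series.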